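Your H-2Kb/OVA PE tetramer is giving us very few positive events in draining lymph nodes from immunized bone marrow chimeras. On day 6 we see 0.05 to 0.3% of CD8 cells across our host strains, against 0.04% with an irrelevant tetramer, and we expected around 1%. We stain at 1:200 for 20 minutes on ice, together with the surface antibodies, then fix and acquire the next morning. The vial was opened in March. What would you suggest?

I'd change the staining first, since 20 minutes on ice alongside the antibodies can understain. Spin the tetramer at about 10,000 g for five minutes, then stain with it alone, with Fc block, for 30 to 60 minutes at room temperature in the dark. Titrate from 1:50 to 1:400. Add surface antibodies afterward for 20 minutes on ice, and acquire unfixed that day. Check your CD8 clone too: KT15 works well with this tetramer, whereas CT-CD8a can block binding and 53-6.7 can raise background.

The quickest way to separate staining, reagent and biology is to spike OT-I cells into B6 splenocytes at about 1% and compare the old and new protocols, fixed and unfixed. Splenocytes from a known responder will also do. If only the new protocol recovers them, you have your fix. If both are dim, suspect the vial and compare it with a fresh one. Opening it in March needn't matter if it is in date and has stayed dark at 4°C, but freezing can ruin it. If overnight storage costs signal, fix in 1% methanol-free formaldehyde for 15 to 20 minutes, then wash and store in buffer.

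If both protocols give bright staining, the response is probably small. Your 0.05% is indistinguishable from background, but 0.3% may well be real. Day 6 is early for many immunizations, and chimeras need 8 to 12 weeks to rebuild their naive T cells. Try day 7 or 8, include spleen, and immunize an untransplanted B6 alongside. Collect at least 100,000 live CD8 events where possible, with a dump channel. If events remain scarce, use anti-PE magnetic enrichment, or transfer about 10,000 congenic OT-I cells before immunizing.

Before pooling results, plot frequencies, absolute counts and total node cellularity by host strain. A staining problem should affect all strains similarly, so if the same hosts are always lowest, especially with small nodes, you may have a real host effect.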